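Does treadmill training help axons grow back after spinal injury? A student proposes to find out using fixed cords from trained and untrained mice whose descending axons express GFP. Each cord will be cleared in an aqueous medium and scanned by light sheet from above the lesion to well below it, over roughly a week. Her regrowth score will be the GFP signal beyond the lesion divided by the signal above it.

She should add 1% (w/w) EDTP, sold as Quadrol, to both the matching solution and the mounting gel.

Question 1. Why does her ratio not make a plain medium adequate?

Answer. Its two terms are recorded days apart. GFP fades in cleared mouse cord in plain medium, so the region beyond the lesion, imaged later, reads too low and regrowth is understated. With EDTP, brightness appears stable across about a week.

Question 2. How should she prepare each cord?

Answer. She removes the lipids and equilibrates it in a solution containing, by weight, 1% EDTP, 10% triethanolamine, 22.5% antipyrine, 22.5% sucrose and 25% urea. She embeds it in 2% agarose prepared in that solution, verifies tissue size and refractive index, and images gently because some bleaching remains.

Question 3. Could she treat only the trained group?

Answer. No. The groups would fade differently, which could mimic a benefit of training. She should give trained and untrained cords the identical EDTP preparation.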